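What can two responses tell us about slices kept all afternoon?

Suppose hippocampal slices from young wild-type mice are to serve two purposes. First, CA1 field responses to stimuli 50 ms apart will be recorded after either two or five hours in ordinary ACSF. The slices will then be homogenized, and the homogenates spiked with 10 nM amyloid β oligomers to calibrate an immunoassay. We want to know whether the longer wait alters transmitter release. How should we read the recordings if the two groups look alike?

Start with what produces a response.

1. Let N be the number of release-ready sites, p their release probability, and q the postsynaptic response to one vesicle. The first response is approximately R1 = N1 × p1 × q1.

2. The second stimulus meets a changed synapse. Residual calcium has raised p, while the first release has used up some ready vesicles. Its response is R2 = N2 × p2 × q2.

3. Dividing gives the paired-pulse ratio: R2/R1 = (N2/N1) × (p2/p1) × (q2/q1).

4. A higher starting probability spends more vesicles and leaves less room for facilitation. The first two factors shrink, which is why the ratio usually falls as release rises.

5. The third factor belongs to AMPA receptors, which can desensitize or saturate. Comparing ratios assumes that this factor is similar between groups and that the usual link between release and facilitation holds.

6. That reading becomes unsafe when living synapses meet amyloid β oligomers. In mouse hippocampal slices, low doses can increase release without shifting the ratio. Results vary among laboratories, so such experiments need their own check of release by imaging.

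7. Now locate the peptide in this design. It enters after recording, when the tissue is already a homogenate. Whatever the route by which oligomers disturb the ratio, they cannot affect responses collected before they were added. The ordinary reading in step 4 applies.

Measure the initial slopes of both responses at matched stimulus strengths, and divide the mean second slope by the mean first slope for each slice. Calculate the difference between holding times within each mouse, then its mean and confidence interval across mice. If that interval lies tightly around zero, report no evidence that the extra three hours alter release probability, and pass the tissue on for the immunoassay.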